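When you count G-quartets by imino proton NMR, a single neutral spectrum can make four quartets look like three. In AQU, a four-quartet fold of a bromoguanine-substituted DNA in potassium solution, one outer quartet is capped by four loop cytosines. At 25 °C, its imino signal is visible at pH 4, broadens near pH 6, vanishes from roughly pH 6.5 to 8, and returns above pH 9. Conformer proportions in the already folded sample stay constant throughout.

The likely cause is exchange between protonated and neutral C•C pairs stacked on that quartet. Another pH-dependent motion, such as brief quartet opening, is also possible. A pH series reveals the missing signal either way. Do not rely on cooling, since even −10 °C does not freeze out this fold's loop motion.

The loss is not established in unmodified DNA, RNA or other cytosine-capped folds, so run the comparison below whenever loop cytosines could cap a quartet. One pH is enough if the assigned iminos already account for the most quartets the sequence allows, or if NOEs or labels have placed every guanine under your conditions.

Start with a sample dominated by one conformer. For AQU, heat to 90 °C and cool to 0 °C within minutes, at pH 5.8 in 20 mM potassium phosphate and 30 mM KCl. This gives about four-fifths AQU, against about a third after slow cooling near neutrality.

Bring the sample near pH 7, record a 1D spectrum at 25 °C, then repeat stepwise down to pH 4. Do not reanneal, because that changes the conformer mixture. If nothing changes, keep the neutral count. If a new set of aromatic peaks appears, suspect refolding and do not apply the acidic count to the neutral fold. Shifting or sharpening of existing H8 peaks need not mean refolding.

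If imino area grows while the same fold persists in the same proportion, the neutral spectrum was hiding protons. Confirm that they belong to a quartet, since acid can also reveal loop or tail iminos. One way is through H1–H8 NOEs, assigned with residue-specific nitrogen-15 and carbon-13 labels.

Count by area, because AQU's four affected iminos overlap even when visible. The quartet number is A/(4a), where A is one conformer's total Hoogsteen imino area, at full intensity and separated from other species, and a is its one-proton area.

Before settling on a number, titrate the already folded sample well below pH 6 and, if the fold persists, count where its imino intensity is fullest.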